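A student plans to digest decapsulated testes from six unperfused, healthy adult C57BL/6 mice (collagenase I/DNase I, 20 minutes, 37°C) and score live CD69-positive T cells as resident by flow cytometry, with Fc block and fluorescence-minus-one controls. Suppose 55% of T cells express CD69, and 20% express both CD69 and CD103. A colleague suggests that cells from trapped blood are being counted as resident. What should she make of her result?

Start with the blood left in those testes. Decapsulation removes the large surface vessels, but T cells in the interstitial vessels will enter the digest and reach her gate. In healthy mice, however, only a few percent of circulating T cells express CD69, and very few carry both CD69 and CD103. Even if blood supplied half her T cells, with roughly 5% positive, it would explain only 2.5 of her 55 percentage points. Its main effect is to enlarge the denominator.

Could those cells turn positive during digestion? Substantial new surface CD69 generally needs stimulation and an hour or more, so 20 minutes at 37°C followed by cold handling should add little. At filtration, some firmly lodged cells will stay behind in undigested fragments, which would also tend to lower the resident fraction.

She can reasonably report that 55% of recovered T cells have a CD69-positive, resident-like phenotype, with 20% of all T cells also expressing CD103. Trapped blood cannot plausibly account for those figures and more likely makes them underestimates. Intravenous anti-CD45 labelling would refine the denominator if she needs that, but her reading stands as a description of phenotype.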